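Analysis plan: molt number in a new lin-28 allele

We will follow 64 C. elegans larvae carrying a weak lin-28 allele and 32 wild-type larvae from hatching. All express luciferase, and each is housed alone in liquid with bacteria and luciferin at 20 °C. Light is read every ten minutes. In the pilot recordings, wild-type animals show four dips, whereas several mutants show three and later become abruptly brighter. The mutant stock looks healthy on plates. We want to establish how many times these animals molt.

Dips occur because molting larvae stop swallowing luciferin. A steep rise where a dip is due can also be a molt, one in which the pharyngeal cuticle fails to shed. Counting dips would miss it, and scoring it as vulval bursting, which also raises the signal, could wrongly imply immediate death.

1. We will classify traces as normal dips, clean cessation, a rise replacing a dip, a rise after a completed dip, or incomplete dips. Replacement suggests failed shedding, while a rise after the final molt suggests bursting. Incomplete dips will be flagged as possible aberrant molts.

2. We will number molts in order within each animal, since a slow mutant's third can nearly coincide with the wild-type fourth.

3. We will stop a run after the rises and recover animals from their wells, matching each to its trace and including mutants with normal traces. This step is essential. The defect can be specific to liquid, so our healthy plate stock cannot exclude it.

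4. We will inspect head and vulva by differential interference contrast microscopy. Old cuticle attached through the mouth plug, sometimes with a partly torn-out pharynx, identifies failed shedding. Tissue extruded through the vulva identifies bursting. Retained late-stage embryos argue against immediate death, but may reflect starvation and do not establish a primary vulval defect.

5. We will report completed and attempted molts separately, with the culture conditions. Three dips plus confirmed shedding failure will count as three completed and four attempted.

6. For animals that really burst, we will treat the count as a minimum and look for further molts by blocking vulva formation with cdk-1 RNAi, alongside an empty-vector control.

The link between rises and failed shedding rests on endpoint microscopy of lin-28; lin-46 mutants, and the extra light is unexplained. We will apply it to our allele only if the anatomy agrees.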